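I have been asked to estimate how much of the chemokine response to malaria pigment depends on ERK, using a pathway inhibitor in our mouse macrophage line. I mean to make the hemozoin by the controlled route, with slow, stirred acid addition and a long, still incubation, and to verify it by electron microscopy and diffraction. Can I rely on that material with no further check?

For natural size and crystallinity, yes. I also avoid the nanocrystals of careless precipitation, which outstimulate parasite-sized synthetic crystals weight for weight in one mouse macrophage line, if not more.

Matching activity isn't guaranteed, though. Nor can I guess the direction of any error, since natural pigment can beat unsized acid precipitates.

So I'll run my crystals beside natural pigment at equal heme, with and without inhibitor. If the chemokine responses match, I'll continue with mine. Otherwise I'll report the gap and take ERK's contribution from the natural pigment wells.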